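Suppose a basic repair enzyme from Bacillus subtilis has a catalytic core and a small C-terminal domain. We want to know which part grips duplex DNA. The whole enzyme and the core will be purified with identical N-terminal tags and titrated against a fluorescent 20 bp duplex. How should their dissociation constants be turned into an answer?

Write each measured constant as the untagged constant times a tag factor, t. At DNA length L,

measured ratio = [Kd(core, L)/Kd(whole, L)] × [t(core)/t(whole)].

The tag cancels only if its factors match. For one known DNA-binding enzyme they do not, because the tag weakens the truncation alone. Its untagged ratio also depends on L, showing a defect only on longer duplexes. One tagged ratio cannot separate these terms.

For the Bacillus enzyme, therefore, tag each end in turn for any cellular work, and assign binding from untagged titrations at 20, 40 and 60 bp.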